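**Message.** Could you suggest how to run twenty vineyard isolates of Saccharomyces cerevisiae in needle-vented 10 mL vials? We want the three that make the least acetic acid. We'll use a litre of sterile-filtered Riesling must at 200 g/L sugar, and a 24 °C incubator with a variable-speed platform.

**Reply.** Acetic acid bacteria from the grapes would be most people's concern, but filtration removes them.

Think instead about how little liquid lies under each vent. In cultures that small, motion and depth help set the gas supply, so handling can masquerade as biology. If your platform runs, your three winners might simply be the vials that happened to receive a favourable amount of air.

Shaking can widen the spread between replicates, probably through oxygen uptake. With 5 mL it tends to make acetic acid flatteringly low. With 3 mL it can instead make both acetic acid and acetaldehyde far too high, although average CO2 curves look fine.

Leave the platform off and dispense 5 mL, the most consistent combination tried. Other groups have had mixed results, so begin with four isolates, six vials apiece, both still and shaken. Confirm that the still vials agree better and give roughly 0.2–0.6 g/L acetic acid, then screen all twenty.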